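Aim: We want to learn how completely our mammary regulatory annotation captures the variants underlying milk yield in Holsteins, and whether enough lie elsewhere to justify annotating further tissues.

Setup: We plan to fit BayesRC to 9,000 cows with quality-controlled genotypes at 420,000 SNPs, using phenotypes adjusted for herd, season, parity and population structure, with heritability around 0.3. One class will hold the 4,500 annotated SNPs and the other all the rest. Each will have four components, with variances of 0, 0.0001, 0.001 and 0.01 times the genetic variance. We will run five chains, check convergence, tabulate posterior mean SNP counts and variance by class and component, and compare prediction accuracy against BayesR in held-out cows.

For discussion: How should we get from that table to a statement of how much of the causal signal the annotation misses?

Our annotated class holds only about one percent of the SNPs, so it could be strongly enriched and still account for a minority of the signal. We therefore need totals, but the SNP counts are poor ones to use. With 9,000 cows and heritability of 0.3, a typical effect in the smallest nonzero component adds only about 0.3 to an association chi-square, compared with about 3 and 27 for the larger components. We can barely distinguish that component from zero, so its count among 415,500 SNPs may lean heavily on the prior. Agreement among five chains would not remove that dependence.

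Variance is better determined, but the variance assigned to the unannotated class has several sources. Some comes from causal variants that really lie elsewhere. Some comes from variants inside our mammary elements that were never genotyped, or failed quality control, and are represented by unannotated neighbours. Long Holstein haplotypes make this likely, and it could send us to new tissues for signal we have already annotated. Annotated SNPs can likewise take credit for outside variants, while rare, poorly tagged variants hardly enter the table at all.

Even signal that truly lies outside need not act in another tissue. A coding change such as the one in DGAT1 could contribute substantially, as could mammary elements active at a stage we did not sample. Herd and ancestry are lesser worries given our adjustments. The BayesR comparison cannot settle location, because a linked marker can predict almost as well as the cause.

What, then, would our table look like if the annotation missed nothing? The outside class offers about ninety SNPs for every annotated one, and small effects are too weak to locate. The model could scatter thousands of them outside, where together they might carry appreciable variance. We cannot tell how much from the real fit alone.

We should therefore simulate phenotypes on our own 9,000 cows at heritability 0.3, keeping the same classes. We would first put every causal variant inside the annotation, then move increasing shares outside, refitting replicate traits at each step. Hiding most causal SNPs in some fits would show how much ungenotyped variants add to the problem.

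Our statement would be the range of true missed shares that reproduces our counts and variances. If a complete annotation gives tables like ours, we cannot claim a gap, although we will not have proved complete capture. If only substantial outside shares match, the missed signal is probably real, and the part not explained by known coding loci would make further tissues worth considering.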